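# Holding pH in yeast batch cultures without slowing growth

Budding yeast acidifies ordinary ammonium sulfate synthetic medium to about pH 3.5 within two days, and the obvious remedies can cost growth. At pH 7, even about 35 mM citrate-phosphate causes a long lag. Unbuffered urea-only medium gives a much longer lag and slower growth than ordinary medium, and drifts upward by nearly half a pH unit. The urea comparison is not like-for-like, because ordinary medium starts more acidic, so pH itself may contribute.

Use equal weights of ammonium sulfate and urea with dilute buffer. This gives normal growth and holds pH better than either source alone at the same buffer strength. The likely reason is that urea use offsets the acid released by ammonium use.

1. Combine 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate, 20 g/L glucose, your drop-out supplement, 2.5 g/L ammonium sulfate and 2.5 g/L urea.
2. Add one-tenth-strength citrate-phosphate from the table. With 1 M stocks, each mM requires 1 mL per liter.
3. Adjust pH with either stock and filter-sterilize, because heat decomposes urea.

| Target pH | Na₂HPO₄ (mM) | Citric acid (mM) |
|---|---|---|
| 4.6 | 9.4 | 5.3 |
| 5.6 | 11.6 | 4.2 |
| 6.5 (interpolated) | 14.2 | 2.9 |
| 7.0 | 16.5 | 1.8 |

Over two days, expect pH to fall by one or two tenths at acidic targets and up to half a unit near neutrality. Do not substitute Tris, which lets the mixture fall from pH 7 to nearly 5 even at 100 mM.

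Stronger buffer is still right for *Saccharomyces cerevisiae* at pH 4.6–5.6. Five times the tabulated amounts gives tighter control without harming growth, and works well even with ammonium alone. For tighter control at pH 7, accept the lag from stronger buffer, or pilot another buffer, starting with Bis-Tris.

The recipe holds for *S. cerevisiae* BY4741 at 2% glucose, for pH in shake flasks and growth in microplates. It also gives normal growth and drift under half a unit in laboratory *Kluyveromyces lactis*.

Before relying on it with other yeasts, targets besides pH 4.6, 5.6 and 7.0, higher sugar, sealed deep wells or metal-dependent products (citrate binds metals), run a pilot beside ordinary medium. Compare lag, growth rate and any product activity, and measure supernatant pH at 0, 24 and 48 hours.

By default, and especially near neutrality or when comparing pH values, use 2.5 g/L each of ammonium sulfate and urea with one-tenth-strength citrate-phosphate, and record the pH at harvest.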